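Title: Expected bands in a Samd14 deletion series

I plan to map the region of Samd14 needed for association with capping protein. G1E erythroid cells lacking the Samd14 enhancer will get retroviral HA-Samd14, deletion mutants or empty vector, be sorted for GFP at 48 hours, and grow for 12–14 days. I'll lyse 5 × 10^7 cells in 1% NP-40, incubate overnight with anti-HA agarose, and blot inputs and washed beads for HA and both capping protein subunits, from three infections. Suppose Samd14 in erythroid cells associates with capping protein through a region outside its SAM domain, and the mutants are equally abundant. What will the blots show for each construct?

I first ask whether the HA tag or retroviral expression could manufacture the association. HA is a nine-residue peptide with no expected affinity for capping protein, and every Samd14 construct carries it. An artefact would have to disappear with one particular deletion despite equal abundance. Overexpression could strengthen the bands, but since I am assuming the native association exists, it should not change the pattern.

I also wonder whether a binding-defective mutant could pair with residual endogenous Samd14, perhaps through its SAM domain, and recover capping protein indirectly. That would need plentiful native protein and stable oligomers. The enhancer deletion greatly lowers endogenous expression, so I would expect a faint residual band at most.

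Capping protein could also ride down on actin filaments during the overnight incubation. Cold, dilute, cleared lysate disfavours that, and general sticking would show on the empty-vector beads. It is unlikely to rival a specific band.

In the inputs, I therefore expect both capping protein subunits, at roughly 30 to 36 kDa, in similar amounts in every lane, including empty vector. HA bands should be equally strong for all Samd14 constructs, generally running faster according to deletion size, and absent with empty vector. On the beads, every HA protein should be recovered. Full-length Samd14, the SAM deletion and any other deletion that spares the binding region should bring down both alpha and beta subunits. Mutants lacking that region should show HA but little or none of either subunit, with the two lost together because they form a tight heterodimer. Empty vector should show only background. I cannot name the critical non-SAM deletion in advance, but the blots will identify it as required for association, without proving direct contact.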